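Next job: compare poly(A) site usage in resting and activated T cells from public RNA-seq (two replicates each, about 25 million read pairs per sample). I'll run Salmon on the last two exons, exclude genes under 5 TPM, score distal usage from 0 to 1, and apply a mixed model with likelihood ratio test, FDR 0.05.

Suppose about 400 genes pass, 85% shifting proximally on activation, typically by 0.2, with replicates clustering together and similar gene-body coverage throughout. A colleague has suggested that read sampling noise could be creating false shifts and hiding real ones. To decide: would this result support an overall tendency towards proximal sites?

Let's start with what the score responds to. Short and long isoforms share their upstream sequence, so Salmon mostly separates them by coverage of the distal extension relative to the shared region. A lower score means proportionally fewer transcripts carry that extension.

Could sampling noise do this? With 25 million pairs, a gene at 5 TPM gives us very roughly a hundred to a few hundred fragments in its terminal region. That suggests score errors of roughly 0.05 to 0.1 near the cutoff, and less for abundant genes. We will miss some small shifts and may admit some false ones, especially as two replicates make the likelihood ratio test optimistic. But if there were no overall tendency, noise at comparable depths would send about 200 genes each way. We have about 340 against 60, with typical shifts of 0.2.

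To fake that imbalance we need something directional, such as different degradation or 3′ bias between conditions. Replicate clustering alone wouldn't exclude this, but a bias large enough to move hundreds of scores by 0.2 should show in the gene-body coverage, and ours is similar throughout.

So yes, the result supports an overall tendency towards proximal sites on activation among the genes we can measure, and sampling noise mainly affects which borderline genes make the list. We should describe it as a shift in steady-state isoform usage, since both cleavage choice and isoform stability contribute to these reads.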